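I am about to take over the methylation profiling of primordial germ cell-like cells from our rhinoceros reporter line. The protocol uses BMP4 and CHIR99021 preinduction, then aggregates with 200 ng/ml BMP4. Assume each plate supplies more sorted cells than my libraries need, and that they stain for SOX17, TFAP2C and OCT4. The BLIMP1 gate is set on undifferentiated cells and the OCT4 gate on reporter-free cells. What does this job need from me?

A hurried change to the medium would leave me profiling cells from a different protocol for no reason. I would try dropping aggregate BMP4 if the line induced poorly after this preinduction, since the extra dose can suppress germ cell formation. But I have plenty of verified cells, and my job is only to characterize them. My gates also use the proper controls, with no reliance on BMP4-free aggregates. I will keep 200 ng/ml, sort the double-positive cells on day 4 and make the libraries.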